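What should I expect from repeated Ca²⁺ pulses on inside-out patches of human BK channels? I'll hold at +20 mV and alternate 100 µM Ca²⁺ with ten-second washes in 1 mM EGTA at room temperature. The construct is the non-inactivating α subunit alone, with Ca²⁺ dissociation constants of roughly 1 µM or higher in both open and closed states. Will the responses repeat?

You're relying on a chelated solution to mean "no ligand", although about 1 nM Ca²⁺ remains. A leftover trace can sustain a ligand's effect if some state of the protein binds it strongly enough. That is probably why inactivated human TRPM2 fails to recover in EGTA, and needs picomolar Ca²⁺ to recover even partly.

The trouble requires a state with an affinity near or beyond the leftover concentration, and your channel has none. With a dissociation constant of 1 µM, a site in 1 nM Ca²⁺ is occupied about 0.1% of the time, so your wash effectively empties it.

Expect the current to fall close to baseline in each wash and return to a similar level with each pulse. Use your EGTA solution and ten-second intervals as planned.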